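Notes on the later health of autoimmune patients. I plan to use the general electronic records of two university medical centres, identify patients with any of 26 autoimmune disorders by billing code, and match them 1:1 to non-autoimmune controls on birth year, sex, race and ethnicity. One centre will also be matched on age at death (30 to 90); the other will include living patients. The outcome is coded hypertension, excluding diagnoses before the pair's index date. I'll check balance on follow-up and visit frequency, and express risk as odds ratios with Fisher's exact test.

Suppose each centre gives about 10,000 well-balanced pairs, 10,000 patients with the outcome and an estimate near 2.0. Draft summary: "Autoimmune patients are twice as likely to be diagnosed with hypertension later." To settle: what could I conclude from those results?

I need to start with how common the outcome is, because my estimate is an odds ratio and my summary describes probability. The two are close only when the outcome is rare. Each centre has 20,000 people and 10,000 with hypertension, so the overall frequency is 50%.

With equal groups, the two risks must average 50% while their odds differ twofold. That gives about 58.6% in autoimmune patients and 41.4% in controls, whose odds are 1.41 and 0.71. The risk ratio is therefore about 1.4, and my draft would turn a 41% increase into a 100% increase. Fisher's test ignores the pairing, so McNemar's would suit the design better, but that would hardly affect whether a difference this large is significant.

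Could autoimmune patients simply have more chances to receive a code? That would have to account for about 1,700 extra diagnoses per centre. If follow-up and visit frequency are as well balanced as supposed, I doubt that residual surveillance explains most of them. I also wonder about matching on age at death, since both conditions can affect survival and selecting on it could distort the association. However, the centre that includes living patients gives the same estimate, which argues against that being the main cause.

I can conclude that there is a substantial association in both centres, but I can't say "twice as likely." I would write: "Autoimmune patients were about 1.4 times as likely as matched controls to receive a later hypertension diagnosis (about 59% versus 41%, a difference of 17 percentage points before rounding; odds ratio 2.0)." I'll calculate the risk ratio and difference directly, with intervals that respect the pairing, and state the follow-up period. These results wouldn't tell me whether the excess comes from autoimmunity itself or from treatments such as glucocorticoids.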